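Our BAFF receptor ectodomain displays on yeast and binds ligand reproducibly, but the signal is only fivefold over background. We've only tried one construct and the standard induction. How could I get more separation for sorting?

I'd first try cooler induction and brighter detection, while building a couple of new constructs. Reproducible fivefold separation is already sortable, especially with a diagonal gate of binding against display.

Costain for the C-terminal tag and look only at tag-positive cells, since nondisplayers drag down the overall signal. If the tag is dim, induce log-phase cultures at 20°C and compare 24 and 48 hours against your usual conditions. If it's bright, titrate BAFF from about 1 to 300 nM and detect with PE or APC. Include no-ligand and irrelevant-display controls, because if background is high, less reagent and an extra cold wash will help more than amplification.

Bright tag with weak binding at saturation suggests poor access or misfolding. BAFF-R has a small, disulfide-dependent binding module, so try fusing it at the opposite end of Aga2p with a longer flexible linker. Also compare the full ectodomain with a version that trims the stalk but keeps the whole cysteine-rich region. That's worth trying with a dim tag too, since any hydrophobic membrane-proximal residues in your insert may hold the fusion inside the cell. If neither helps, error-prone mutagenesis and sorting for ligand binding can recover better-folding variants, provided you can accept mutations.

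Preassembling biotinylated BAFF on fluorescent streptavidin can boost weak binding for early enrichment, though the extra avidity hides affinity differences. Before committing a library, spike your cells at 1% into a nonbinding strain and check that your gate enriches them.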